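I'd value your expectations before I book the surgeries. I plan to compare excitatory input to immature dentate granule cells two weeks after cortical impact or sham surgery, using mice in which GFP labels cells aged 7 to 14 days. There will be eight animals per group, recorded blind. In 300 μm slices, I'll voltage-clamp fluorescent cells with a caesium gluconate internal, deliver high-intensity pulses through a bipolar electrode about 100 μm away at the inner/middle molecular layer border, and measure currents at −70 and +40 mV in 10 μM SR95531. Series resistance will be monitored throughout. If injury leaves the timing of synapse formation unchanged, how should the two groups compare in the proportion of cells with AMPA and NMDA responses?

Your recording detects glutamate reaching receptors on the patched cell, with GABA-A currents blocked. A fast inward current at −70 mV reports AMPA receptors, while a slow outward current at +40 mV mainly reports NMDA receptors. At 7 to 14 days, granule cells have short, largely spineless dendrites and receive mostly GABAergic input. Their first glutamatergic contacts are sparse and often NMDA-only, so many healthy cells will give no response.

A blank trace could also mean that the electrode missed the relevant axons. However, strong pulses 100 µm away at the inner/middle molecular layer border should recruit both mossy cell axons and medial perforant path fibres, covering the territory these dendrites reach. To distort the comparison, it would have to miss many connections preferentially in one group, which is unlikely with matched placement. A response in a neighbouring mature granule cell would confirm effective stimulation.

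Strong stimulation can also activate NMDA receptors through glutamate spillover, so an NMDA-only response does not prove a silent synapse. That limits the interpretation of those currents, but gives little reason to expect a group difference.

If synapse formation keeps its timing, expect similar proportions in injured and sham mice. AMPA responses should be rare or absent in both, with NMDA responses more frequent but missing from many cells. Injury may increase the number of green cells without changing these fractions. The design is reasonable for detecting precocious AMPA input, although detecting a delay would require older cells because sham responses are already near the floor.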